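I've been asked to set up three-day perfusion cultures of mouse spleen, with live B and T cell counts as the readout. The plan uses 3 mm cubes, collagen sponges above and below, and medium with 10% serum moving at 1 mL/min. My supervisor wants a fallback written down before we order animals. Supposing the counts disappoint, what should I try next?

I'll be cutting open an organ whose cells are largely free to move, then rinsing it for days. Anything weakly attached is liable to leave with the liquid, and a porous support may do little to stop it. Here that means splenic lymphocytes slipping through the sponge. If I counted only the cubes, I'd take their absence for death and spend weeks enriching the medium.

Human tonsil and adenoid do shed cells in sponges, probably for this reason. Soft agarose improves both retention and viability in those tissues, whereas added cytokines bring no clear benefit. For mouse spleen this is only a suspicion, but it makes the mount my first thing to change.

I'll set four cubes in 300 µL of 0.5% agarose at 40 °C, omit the sponges, and keep the flow running. Sponge-mounted cubes will go alongside, with several spleens shared evenly across conditions to provide enough tissue. On day three I'll divide tissue cells by the total in tissue plus medium, and compare viability with fresh pieces. If I'm right, the embedded cubes should keep a larger share of their cells, and provided they survive at least as well, I'll switch to agarose.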